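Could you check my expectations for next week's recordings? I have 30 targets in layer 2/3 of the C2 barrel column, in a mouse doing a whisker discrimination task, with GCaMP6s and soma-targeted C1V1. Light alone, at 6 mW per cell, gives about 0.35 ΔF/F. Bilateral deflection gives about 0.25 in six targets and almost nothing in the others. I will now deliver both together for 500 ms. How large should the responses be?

Separate those six cells from the other 24 before predicting anything. If they prefer the contralateral whiskers, expect their responses simply to add on average, giving 0.35 + 0.25 = 0.60 ΔF/F. For the remainder, take off roughly 0.1, giving 0.35 + 0 − 0.1 = 0.25, which is less than light alone produces.

It is natural to mark all 30 down for the inhibition that deflection recruits. However, net suppression largely spares cells that the deflection drives well, so you would put your six about 0.1 too low.

Confirm the split on independent trials. An ROC comparison of contralateral with ipsilateral deflections gives preference, and one of deflections with blanks gives responsiveness. Also check that the light response really is 0.35 in each group.

Next week, shuffle blank, light, whisker and paired trials together. For each group, subtract the paired response from the sum of the two single responses. Use that shortfall in future, since 0.1 is only a provisional figure. Six cells make a noisy average, so judge them over several sessions.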